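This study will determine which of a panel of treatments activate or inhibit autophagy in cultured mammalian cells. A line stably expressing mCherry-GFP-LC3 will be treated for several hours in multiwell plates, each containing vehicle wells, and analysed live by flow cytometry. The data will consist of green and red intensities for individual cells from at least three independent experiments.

The analysis will have two endpoints, GFP loss and mCherry loss. Acid quenches GFP first, but subsequent degradation can lower mCherry almost as far within six hours. A ratio would cancel this shared change and could also miss inhibitors that raise both signals.

A control line expressing mCherry-GFP without LC3 will receive every treatment, since nonspecific shifts of several percent matter when real effects are around a fifth. For each line and channel, F will equal the treated well median divided by the same-plate vehicle median. We will then calculate R = F(LC3 line)/F(control line).

Autolysosome formation will be 1 − R(GFP), and degradation will be 1 − R(mCherry). We will plot these against each other, with thresholds drawn from vehicle variation across experiments. Two positive scores will support complete flux, formation alone will suggest lagging degradation, and negative scores will indicate inhibition.

Because findings on early mCherry loss are inconsistent across laboratories, a starvation pilot will establish whether and when both channels fall. Hits will be confirmed by LC3 immunoblotting with and without bafilomycin A1.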